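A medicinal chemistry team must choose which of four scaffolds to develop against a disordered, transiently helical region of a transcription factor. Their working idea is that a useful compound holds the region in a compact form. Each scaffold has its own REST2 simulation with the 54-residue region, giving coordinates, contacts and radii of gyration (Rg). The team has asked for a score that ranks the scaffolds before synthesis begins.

Score every scaffold against one matched ligand-free (apo) simulation, using both mean size and compact helical population. The reason follows from how the frames arise.

Each ligand run divides its conformations into bound and unbound sets. In the unscaled replica, define bound as any protein–ligand heavy-atom distance within about 6 Å. Write the two mean Rg values as B and U. Now simulate the region alone, with identical force field, box and temperature ladder and comparable length, to obtain A. Then

B − U = (B − A) − δ, where δ = U − A.

At full equilibrium in a large box, δ should be zero. In practice it can approach 1 Å or so after convergence checks pass, possibly because ligands capture compact conformations and leave a poorly sampled, extended remainder. Each scaffold has its own δ, so ranking by B − U may simply rank these offsets. Without A, no ranking of ligand effects is justified.

The size score is therefore ΔRg = B − A, with uncertainty √(σB² + σA²) from blocking. Values within error mean no detectable change. For the net effect at the simulated concentration, replace B with the all-frame mean. Tabulate δ as well, and discount any bound–unbound gap that it rivals. Evidence about its magnitude and sign is sparse, so test it with independent repeats.

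A mean can stay fixed while probability moves between states, so a second coordinate is needed. Sum over six-residue windows to get Sα = Σ(1 − x⁸)/(1 − x¹²), with x = (RMSD from an ideal helix)/(0.8 Å). Plot F = −RT ln P(Rg, Sα) for apo and each bound ensemble. Place the Sα boundary just above the main apo minimum and the Rg boundary around the compact basin.

The population score is Δp = p(bound) − p(apo) for that compact helical state. Vary both boundaries, and treat scaffolds that differ within error as tied. The resulting order is a force-field prediction that needs experimental testing.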